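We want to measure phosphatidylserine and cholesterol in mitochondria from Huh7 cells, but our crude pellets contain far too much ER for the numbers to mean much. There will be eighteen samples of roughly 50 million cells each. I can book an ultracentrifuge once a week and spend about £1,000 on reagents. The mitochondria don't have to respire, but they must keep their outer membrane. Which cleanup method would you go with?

I'd use a self-forming 30% Percoll gradient, as in the standard preparation that separates mitochondria from their associated ER membranes. It preserves the outer membrane and fits your budget.

Homogenise fresh cells gently in 225 mM mannitol, 75 mM sucrose, 0.1 mM EGTA and 30 mM Tris at pH 7.4. Clear twice at 600 g, then pellet at 7,000 to 10,000 g. Layer onto 30% Percoll in isotonic mannitol buffer and spin at 95,000 g for 30 minutes. Take the dense lower band, avoiding the diffuse one above, dilute tenfold, and wash two or three times at about 6,300 g. Six samples a week takes three bookings, with your experimental groups balanced across runs.

Pilot one spare sample first, because yield from 50 million cells may be tight. Blot for calnexin, TOM20 and cytochrome c, plus LAMP1 and the sodium potassium ATPase, since lysosomes and plasma membrane can badly distort both lipid measurements. Store washed pellets at minus 80°C and extract them together with internal standards.

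If ER persists, try mild trypsin before the gradient to cut tethers, accepting the loss of surface proteins. Mitochondria freed of buoyant membranes may band lower, so run an undigested control, keep the deeper fractions, and check that an intermembrane space protein stays protected. If yield is limiting, anti-TOM22 magnetic beads need fewer cells, but they can retain attached ER and would use much of your budget.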